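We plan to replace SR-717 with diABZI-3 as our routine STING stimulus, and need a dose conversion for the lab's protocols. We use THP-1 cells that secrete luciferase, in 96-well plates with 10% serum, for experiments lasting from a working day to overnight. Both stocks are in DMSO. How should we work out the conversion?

You are asking one number to relate unlike reagents across a range of conditions. A calibration at any one setting may travel badly, because each reagent has its own working range. An acid treatment that frees lipid A from one bacterial strain's surface molecules, for example, can barely cleave another's, possibly because their sugars differ.

For you, the setting is duration. The slower agonist, diABZI-3, keeps gaining apparent potency after SR-717 has nearly settled, so an overnight conversion would underdose your short experiments.

The potency ratio depends heavily on readout time, so build a table. Run full curves at 8 and 24 hours and any other duration you use, with dilutions covering a hundredfold shift. Check onset by following STING phosphorylation for several hours at each compound's 8-hour EC80. Give each protocol the conversion measured at its own endpoint.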